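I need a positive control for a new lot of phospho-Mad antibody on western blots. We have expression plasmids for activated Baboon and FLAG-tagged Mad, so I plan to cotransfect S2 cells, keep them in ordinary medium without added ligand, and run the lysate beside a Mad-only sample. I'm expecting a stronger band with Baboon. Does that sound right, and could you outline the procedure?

Yes, expect a stronger band. Activated Baboon lowers phospho-Mad in the larval wing pouch, where BMP signaling already maintains a strong gradient. You are using unstimulated cultured cells that overexpress Mad, and under those conditions it raises phospho-Mad. An ordinary positive-control blot will do.

1. Seed three wells from the same healthy S2 culture. Transfect one with empty vector, one with FLAG-Mad, and one with FLAG-Mad plus activated Baboon. Use the same amount of Mad plasmid in the latter two, and equalize total DNA with empty vector.
2. Allow two to three days for expression at 25 °C. If the plasmids have inducible promoters, induce all wells alike.
3. Pellet the cells and lyse them on ice with protease and phosphatase inhibitors. Clear the lysates, measure protein, and heat in reducing sample buffer for five minutes at 95 °C.
4. Load equal protein on duplicate gels and transfer. Include a lysate that has worked before if you have one.
5. Block with 5% BSA in TBST. Probe one membrane with the new phospho-Mad antibody at the supplier's recommended dilution, and the other for FLAG and a loading control.
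6. Wash, apply the appropriate secondaries, wash again and collect unsaturated exposures. Identify tagged Mad by the position of the FLAG band and its absence from the vector lane.
7. Subtract background and divide phospho-Mad by FLAG intensity for each Mad sample. The ratio should be higher with Baboon. If FLAG is missing, check the transfection. If FLAG is strong but the ratio does not rise, check receptor expression and try the old antibody lot.

When you see a clear increase at the right size, accept the new lot and freeze single-use aliquots of the Baboon-plus-Mad lysate as your standing positive control.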